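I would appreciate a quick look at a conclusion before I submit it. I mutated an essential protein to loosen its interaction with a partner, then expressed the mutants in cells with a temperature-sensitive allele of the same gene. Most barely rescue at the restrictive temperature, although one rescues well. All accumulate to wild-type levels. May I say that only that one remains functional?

That statement could write off mutants that work. The heat-inactivated protein may still occupy the partner, beating weak binders regardless of equal expression. If your protein self-associates, resident subunits could also be supporting your one success.

Retest every construct after deleting or repressing the host gene. Verify loss with a blot that separates host and plasmid products, and compare hosts at the same restrictive temperature. Selective recovery of weak binders suggests competition, whereas remaining defects are intrinsic. These biases are not seen everywhere, so let that test decide. Meanwhile, describe rescue only for your current background.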